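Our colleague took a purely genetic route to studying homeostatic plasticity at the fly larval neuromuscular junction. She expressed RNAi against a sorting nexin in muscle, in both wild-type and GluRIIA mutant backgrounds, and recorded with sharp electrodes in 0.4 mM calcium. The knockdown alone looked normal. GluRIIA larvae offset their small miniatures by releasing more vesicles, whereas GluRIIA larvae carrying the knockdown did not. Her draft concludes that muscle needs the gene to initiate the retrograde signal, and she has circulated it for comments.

The conclusion needs recordings at physiological calcium, about 1.5 mM. These synapses had days to induce potentiation in the living larva, but were asked to express it at 0.4 mM. A synapse can receive the signal and still show no compensation in that bath. This can happen even when the knockdown is confined to muscle and leaves baseline transmission normal.

First, and most importantly, record all four genotypes again at 1.5 mM with magnesium unchanged. Use two-electrode voltage clamp, because large potentials sum nonlinearly and can conceal a deficit.

Second, divide mean evoked amplitude by mean miniature amplitude to get quantal content. At each concentration, compare GluRIIA with wild type, and GluRIIA plus RNAi with RNAi alone. Halved miniatures call for doubled quantal content. Check the knockdown's baseline again too, since reduced release may emerge only in high calcium.

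Third, if the two baths give different answers, add 0.5, 0.7 and 1.0 mM to find the transition, which can be sharp.

Fourth, control the calcium present during induction. Treat knockdown and control preparations that have normal receptors with philanthotoxin at 0.3 mM, change to 1.5 mM, and record immediately, alongside untreated preparations. Induction takes only seconds to minutes, so a delay could let it occur in the new bath. Full compensation argues that induction worked in low calcium. Recovery in her GluRIIA larvae at 1.5 mM would point the same way.

If compensation returns and the switch supports intact induction, the draft should say that the knockdown makes expression of potentiation sensitive to calcium. If it fails everywhere while controls compensate, the gene is required across that range, with the failing stage still unknown. Both kinds of gene exist. For now, she can report a failure at 0.4 mM, with induction and the physiological requirement untested.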